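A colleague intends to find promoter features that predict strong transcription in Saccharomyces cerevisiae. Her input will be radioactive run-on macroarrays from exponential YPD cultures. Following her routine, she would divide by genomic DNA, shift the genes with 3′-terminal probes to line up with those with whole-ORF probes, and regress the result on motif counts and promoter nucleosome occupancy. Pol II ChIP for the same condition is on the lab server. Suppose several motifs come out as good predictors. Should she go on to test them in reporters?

She should rebuild the response variable before choosing motifs. In this system, run-on signal decreases with ORF length more steeply than Pol II ChIP signal, and genomic DNA normalization leaves that difference intact. Her shift closes the jump between probe designs but does nothing to the slope on either side of it.

The regression will credit that slope to any promoter feature associated with gene length. A motif common upstream of short genes will gain apparent strength, and one common upstream of long genes will lose it. Cross-validation would not expose this, since held-out genes carry the same trend.

The repair is to replace her shift with a subtraction of the difference between the two assays' length curves. She should begin with run-on values normalized to genomic DNA on the same filters and averaged over replicates. She should log2-transform these and the ChIP values, then standardize each set to z-scores. Next she should divide the genes by probe design and, in each group, fit a lowess curve against ORF length for each assay, initially with a 20% span. Reading both curves at a gene's length gives:

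adjusted score = run-on z-score − (fitted run-on − fitted ChIP).

Multiplying by the original log2 run-on standard deviation and adding the original mean restores the log2 scale, which suits her regression. Raising 2 to that value gives linear rates for her tables.

She should describe the adjusted values as referenced to ChIP. They take on its length trend, along with any bias in it, so a better match to ChIP says nothing about their accuracy. They would also overstate long genes if the steeper decline partly reflects arrested polymerases, which ChIP sees and run-on misses.

My recommendation is to fit the promoter model to the adjusted log2 values and order reporter constructs for the motifs that predict well in that fit.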